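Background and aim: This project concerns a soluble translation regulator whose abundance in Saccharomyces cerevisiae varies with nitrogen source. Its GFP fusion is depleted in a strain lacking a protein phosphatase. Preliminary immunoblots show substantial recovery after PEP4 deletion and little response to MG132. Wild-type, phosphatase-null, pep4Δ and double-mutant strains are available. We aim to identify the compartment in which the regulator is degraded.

Rationale: The extent of recovery will not be used to assign a compartment. Loss of vacuolar proteolysis could alter amino acid pools and TORC1 output, stabilizing a protein that is normally destroyed elsewhere. Because this mechanism has not been established and its prevalence is unknown, we will measure delivery directly.

Primary analyses: All four strains will be imaged with CMAC in at least three independent cultures. Background-corrected vacuolar and cytoplasmic GFP will be reported separately. Direct degradation predicts that the signal regained in the double mutant will be vacuolar.

The phosphatase-null strain, which retains Pep4, will also be assessed for luminal fluorescence and the protease-resistant GFP fragment near 27 kDa. For every strain we will compute free GFP / (free GFP + full-length fusion). Delivery predicts an increase over wild type that is reversed by PEP4 deletion. Methionine-treated cells expressing Mup1-GFP will serve as the positive control.

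Supporting analyses: Mobility will be compared in phosphatase-treated and mock-treated extracts. Reduced phosphorylation without Pep4 will be taken to suggest an effect upstream of proteolysis. Per-cell distributions will be plotted by culture to reveal any rescued subpopulation.

MG132 activity will be verified with a known proteasome substrate. The double mutant will undergo a cycloheximide chase, with untreated levels measured in parallel because cycloheximide stimulates TORC1. Ongoing decay will prompt combined vacuolar and proteasomal blockade.

Decision rules: We will conclude vacuolar degradation only if recovery is accompanied by vacuolar accumulation and Pep4-dependent GFP release. Cytoplasmic recovery will be reported as a possibly indirect dependence on vacuolar protease function, with no site assigned. If only the abundance data are interpretable, we will state that they fit either vacuolar degradation or an indirect influence of the vacuole on stability.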